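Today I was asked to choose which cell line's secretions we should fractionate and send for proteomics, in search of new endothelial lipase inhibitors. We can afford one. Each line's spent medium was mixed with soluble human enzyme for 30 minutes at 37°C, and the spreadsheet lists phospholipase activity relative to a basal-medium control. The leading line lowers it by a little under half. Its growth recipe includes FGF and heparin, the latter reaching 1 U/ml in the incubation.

I can't spend the budget on this ranking yet. Heparin at that level can make the soluble enzyme decay nearly twice as fast, leaving about a quarter of its activity after half an hour when the control keeps nearly half. Our leader could thus be secreting nothing useful. Heparin also blocks ANGPTL3, so a real inhibitor could be hidden.

What I need most is each line's complete, unused growth medium as its own baseline. I'll total the heparin in each pair, including any from the enzyme harvest, and match it. I'll set up on ice, warm to 37°C, sample at 0, 5, 10, 20, 30 and 60 minutes, and read blank-subtracted slopes at room temperature. Each score will be 1 − (activity in spent medium / activity in matched unused medium), both taken at the same minute.

Support for this heparin effect is narrow, so I'll also follow basal medium with and without it. Then I'll rerank the lines and confirm the winner using a heparin-free collection before booking the proteomics.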